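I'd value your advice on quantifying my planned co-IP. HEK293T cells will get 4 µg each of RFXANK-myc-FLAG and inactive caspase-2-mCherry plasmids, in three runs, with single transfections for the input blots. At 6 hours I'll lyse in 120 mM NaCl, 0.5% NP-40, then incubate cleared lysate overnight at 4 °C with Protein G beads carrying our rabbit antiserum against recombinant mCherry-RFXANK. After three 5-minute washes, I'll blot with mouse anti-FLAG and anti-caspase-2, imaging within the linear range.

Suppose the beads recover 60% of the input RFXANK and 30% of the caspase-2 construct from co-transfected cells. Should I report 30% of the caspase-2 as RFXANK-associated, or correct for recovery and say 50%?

The caspase-2 band will report any fusion protein held on the beads, however it got there. Your antiserum was raised against mCherry-RFXANK, so it very likely contains antibodies to mCherry, a large foreign protein. Those will capture caspase-2-mCherry directly. In an overnight incubation, that could easily give 30% recovery with no interaction at all. Blotting with mouse antibodies doesn't change what was captured, and single transfections used only as inputs won't reveal it.

The mCherry tag might also stick nonspecifically to the beads or RFXANK, but it is soluble and monomeric, and such sticking is unlikely to retain 30% through three washes. Direct antibody recognition is much the larger concern.

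I would report neither figure as RFXANK-associated. Dividing 30% by 60% assumes that all the caspase-2 came down through RFXANK. Run the same IP on the caspase-2-mCherry single transfection, where I expect you will see substantial recovery. Then switch to anti-FLAG or anti-myc capture, with caspase-2-mCherry alone and RFXANK plus free mCherry as controls. If specific recovery remains, you can subtract background and correct for bait recovery, describing the result as a rough estimate of the association that survives lysis and washing.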